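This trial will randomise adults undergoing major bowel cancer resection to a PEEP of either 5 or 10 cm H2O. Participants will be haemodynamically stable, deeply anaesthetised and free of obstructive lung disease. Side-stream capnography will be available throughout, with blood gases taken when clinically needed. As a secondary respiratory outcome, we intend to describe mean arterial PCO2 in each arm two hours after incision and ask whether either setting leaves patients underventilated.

Routine end-tidal values would understate PaCO2 by roughly 5 mm Hg and could conceal underventilation. We will instead record the end of a 4-second expiration immediately following a 10-second inspiratory hold, which cancels that average deficit and reads about 1–2 mm Hg high. A closed gap will not be interpreted as abolished dead space. Because agreement might shift if PEEP alters dead space or cardiac output, we will check it against clinical gases in each arm. Post-hold values will supply the outcome, with arterial samples substituted if agreement fails, a participant becomes unstable, or an 8 mm Hg error would alter care.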